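Division corrects a measurement only when the reference moves in proportion with it.

Protein interaction screens divide a light signal by a measure of how abundant the two proteins are. Background can grow more slowly than that measure, so abundant true partners sink in the ranking while scarce non-partners climb.

Urine analysts divide by osmolality, the total concentration of dissolved particles, to allow for drinking. Some signals don't dilute with the urine, and these appear to rise whenever it becomes watery. Both corrections manufacture differences.

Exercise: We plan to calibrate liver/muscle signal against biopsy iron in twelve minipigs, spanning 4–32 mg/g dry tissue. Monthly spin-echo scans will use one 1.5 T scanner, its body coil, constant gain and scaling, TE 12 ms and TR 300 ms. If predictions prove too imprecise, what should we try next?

Solution: This plan also trusts a reference to track the measurement, and any mismatch enters the result. Muscle stands where abundance and osmolality stood. Its variation, however, throws estimates both high and low, so the scans may wrongly seem inadequate.

With a stable scanner, short TR and iron below about 34 mg/g, muscle can contribute more scatter than it cancels. Limited evidence shows a benefit only at TR 1200 ms, and a small one. Reuse the images, taking mean liver signal S from a 10 × 10 mm region clear of vessels. Fit ln(iron) = a + b × S, and check on omitted animals, whose errors should shrink.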